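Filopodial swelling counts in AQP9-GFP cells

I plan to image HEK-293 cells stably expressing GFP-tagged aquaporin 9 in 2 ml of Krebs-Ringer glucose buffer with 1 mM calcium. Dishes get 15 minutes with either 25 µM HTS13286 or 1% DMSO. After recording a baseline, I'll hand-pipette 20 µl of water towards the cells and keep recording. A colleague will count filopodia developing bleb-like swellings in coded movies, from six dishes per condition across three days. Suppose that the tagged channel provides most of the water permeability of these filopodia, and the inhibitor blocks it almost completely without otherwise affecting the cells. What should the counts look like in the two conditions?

Let's start with what the cells experience. Once mixed, 20 µl in 2 ml lowers osmolarity by only 1%, so our real stimulus is the dilute plume that passes over them for perhaps a few seconds. With a brief pulse, the rate of water entry matters, and that is what the inhibitor changes.

Could water crossing the lipid alone swell such thin structures anyway? As a rough estimate, a filopodium 5 µm long and 0.2 µm wide, at half normal osmolarity and with ordinary membrane permeability, initially gains about 0.1 µm³ per second. A swelling 1 µm across holds about 0.5 µm³, so it needs several seconds of strong exposure, while open channels would supply it several times faster. We could lose the contrast under sustained dilution, but a dispersing plume should leave many blocked filopodia below the visible threshold.

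Next we ask whether the solvent cancels. DMSO at 1% adds about 140 mOsm and equilibrates across the membrane during the incubation, so it briefly adds to the inward pull when water arrives. If the inhibitor also comes in 1% DMSO, as the control implies, that is shared. We should make sure of the match, since less solvent in the inhibitor dishes would exaggerate the difference, though by much less than a severalfold permeability change.

Hand-pipetting also varies the dilution and shear between dishes. To create or erase the effect, though, delivery would have to differ consistently between conditions. With a fixed tip position and similar speed, we mainly expect scatter.

So we should see swellings appear promptly on many filopodia near the delivery point in DMSO dishes, and clearly fewer with HTS13286, with the remaining ones tending to be smaller and later. The inhibited count need not reach zero, and its fall need not be proportional to the fall in permeability.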